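A drug metabolism chemist who recovers nearly all of a sample's radioactivity naturally assumes that nothing has been lost. But a delicate metabolite can disappear during a long extraction, probably by turning into another that carries the same label. The totals add up while the profile misleads.

Immunologists meet something similar with respiratory syncytial virus antigen. During days of refrigeration, a surface protein snaps irreversibly into a second shape. A test for the total protein stays positive, though the form of interest has largely gone. In either field, being present at the start is no guarantee of lasting until the measurement.

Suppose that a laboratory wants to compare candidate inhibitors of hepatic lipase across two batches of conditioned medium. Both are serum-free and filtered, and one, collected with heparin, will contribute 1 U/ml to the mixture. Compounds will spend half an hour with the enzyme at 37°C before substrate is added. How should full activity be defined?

The preincubation is this experiment's extraction or refrigerator, and working enzyme is the form that may not last. If the batches fade at different speeds, a common reference will credit compounds in the faster-fading batch with inhibition that they never caused.

Heparin gives grounds for suspicion. It stabilises one relative, lipoprotein lipase, yet at 1 U/ml and 37°C it shortens the half-life of another, soluble endothelial lipase, from around 25 minutes to 15. That finding rests on limited evidence and has no known mechanism, so hepatic lipase needs its own test. Split the heparin-free batch, add heparin to half, and sample both at 0, 5, 10, 20, 30 and 60 minutes. Diverging curves would reveal an effect on stability. For the screen, define full activity using compound-free enzyme from the same batch, with the same heparin, warmed for the same time.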